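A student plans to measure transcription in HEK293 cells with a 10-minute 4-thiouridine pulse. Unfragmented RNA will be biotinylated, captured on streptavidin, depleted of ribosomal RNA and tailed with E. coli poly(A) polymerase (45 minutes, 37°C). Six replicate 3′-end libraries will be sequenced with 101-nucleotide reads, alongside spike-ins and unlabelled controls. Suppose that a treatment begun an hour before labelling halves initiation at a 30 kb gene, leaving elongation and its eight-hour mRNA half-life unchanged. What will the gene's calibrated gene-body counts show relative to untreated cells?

Tailing unfragmented RNA marks its existing 3′ ends, so gene-body reads mainly report the positions of polymerases carrying labelled transcripts. Their density depends on initiation rate divided by elongation speed. At roughly 2 to 3 kb per minute, a polymerase crosses 30 kb in 10 to 15 minutes, so an hour is ample for the lower density to spread throughout the gene.

If the result were wrong despite good controls, one suspect would be old mRNA, which remains at about 96% of its original level after an hour. Carryover would pull the ratio towards one. However, the unlabelled controls would expose this, and mature 3′ ends map mainly to the polyadenylation site, outside the gene-body window.

A less visible failure could occur during tailing. A 45-minute incubation could cause some breakage, creating ends unrelated to polymerase position, or add tails long enough to fill a 101-nucleotide read. Spike-ins might not behave identically. Yet broken nascent RNA also halves in abundance, so only substantial breakage of contaminating old mRNA would obscure the change. Long tails chiefly cost usable reads in both conditions, and anchored oligo(dT) priming largely avoids that loss. Neither is likely to shift the ratio much.

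The remaining blind spot precedes extraction, because spike-ins cannot reveal reduced 4-thiouridine uptake in treated cells. That would exaggerate the decrease. However, an unfragmented transcript needs only one or a few biotins for capture, which cushions modest labelling differences, and nothing described suggests a large uptake defect.

The calibrated gene-body counts should therefore be about half those of untreated cells, fairly uniformly along the gene, with the polyadenylation-site peak excluded. The eight-hour half-life delays the fall in total mRNA but does not delay this nascent signal.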